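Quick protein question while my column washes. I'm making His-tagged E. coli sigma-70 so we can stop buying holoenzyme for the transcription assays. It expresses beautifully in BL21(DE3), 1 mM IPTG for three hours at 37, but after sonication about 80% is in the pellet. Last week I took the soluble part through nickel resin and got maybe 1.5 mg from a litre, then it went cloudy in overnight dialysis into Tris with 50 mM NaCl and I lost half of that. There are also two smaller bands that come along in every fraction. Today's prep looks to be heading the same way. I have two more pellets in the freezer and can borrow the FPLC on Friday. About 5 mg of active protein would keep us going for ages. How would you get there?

I'd purify it from the inclusion bodies. Sigma-70 refolds well, and with 80% of your protein there, two pellets should cover 5 mg. Keep today's insoluble fraction too.

Lyse thoroughly, wash the insoluble material twice in Tris buffer with 100 mM NaCl, 1 mM EDTA and 1% Triton X-100, then once without detergent. Dissolve it in buffered 6 M guanidine hydrochloride, spin hard, and dilute to about 0.2 to 0.3 mg/mL in the same solution. Dialyse cold overnight against two changes of 50 mM Tris pH 7.9, 200 mM NaCl, 10% glycerol, 0.1 mM EDTA and 1 mM DTT. Start by Thursday and expect to spin out some precipitate. If most of it crashes, redissolve it in guanidine and drip it into about 60 volumes of stirred refolding buffer.

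On Friday, dilute to about 100 mM total salt, filter, and load a Q column. Run a gradient to 600 mM NaCl over 20 column volumes. Sigma-70 is acidic and binds well, so this also concentrates it. The smaller bands are probably His-tagged fragments, and if they survive the washes and Q column, try Superdex 200, which also removes aggregates. Dialyse into the same refolding buffer with 50% glycerol, and keep a working tube at -20 °C and the rest at -80 °C.

For today's prep, the cloudiness last time probably came from low salt without glycerol, perhaps helped by leached nickel. Add 1 mM EDTA to the eluate, keep the protein below 1 mg/mL, and dialyse into the buffer above.

If refolding disappoints, grow two or three litres and induce with 0.1 mM IPTG overnight at 18 °C, which usually improves solubility. Lyse with protease inhibitors.

Before pooling batches, titrate each against core polymerase at one-, three- and fivefold molar ratios on a familiar promoter. Save some commercial holoenzyme as the benchmark, and include a core-only reaction, since core can carry traces of sigma.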